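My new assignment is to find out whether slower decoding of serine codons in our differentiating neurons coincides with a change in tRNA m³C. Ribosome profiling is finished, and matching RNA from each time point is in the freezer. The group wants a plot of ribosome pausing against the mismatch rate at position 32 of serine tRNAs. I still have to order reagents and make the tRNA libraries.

That plot needs cDNAs that cross m³C and record it. My instinct says error-prone HIV-1 RT, but overall fidelity doesn't tell me how an enzyme handles this base. ProtoScript II, though derived from M-MuLV, miscopies it strongly and tends to stall less, so I'll order that. I'll run it in its own buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for an hour, then 35 °C for 16 hours. Its edge isn't established for every sequence or buffer, so I'll check stops and mismatches on an m³C spike-in before plotting rates as relative levels.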